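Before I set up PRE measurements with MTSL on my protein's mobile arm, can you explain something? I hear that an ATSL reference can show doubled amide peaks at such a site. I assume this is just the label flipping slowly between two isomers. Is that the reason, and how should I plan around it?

Isomers are possible, though two long-lived docked states of the arm seem a better bet. What is clear, on mACP9's arm, is that doubling requires ATSL's acetylated head group, affects the strongest PRE sites and escapes mass spectrometry. Ascorbate-reduced MTSL gives single peaks there, whichever explanation holds.

Finish your paramagnetic measurements, then give that sample five molar equivalents of ascorbic acid for two hours at 25 °C. When the peaks stop growing, compare with your probe-free HSQC at equal pH and temperature. Adopt this reference if they are unsplit, full-sized and nearly unshifted.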